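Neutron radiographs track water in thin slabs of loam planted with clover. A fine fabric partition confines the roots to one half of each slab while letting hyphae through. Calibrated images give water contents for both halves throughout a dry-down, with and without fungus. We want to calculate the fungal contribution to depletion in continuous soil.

Water crosses soil and fabric in series, so flux is q = ΔH/(Rsoil + Rcontact), where ΔH is the total head difference. Drying loam can lose contact even with snug fabric, raising Rcontact. Hyphae may bypass this resistance, which continuous soil lacks, so subtracting treatments can overcredit them.

Therefore, image fungus-free slabs with and without fabric, evaporating from one end at comparable rates. At matching near-side moisture, their far sides supply two baselines. Controls should follow the fabric baseline. Colonized slabs following the fabric-free baseline need only have restored flow; further drying suggests an additional contribution.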